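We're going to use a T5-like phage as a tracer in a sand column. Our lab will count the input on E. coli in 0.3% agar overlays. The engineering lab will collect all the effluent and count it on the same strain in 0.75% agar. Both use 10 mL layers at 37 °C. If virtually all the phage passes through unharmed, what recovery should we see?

You'll be dividing two counts that each depend on spread through a gel, with a different gel for each. A detection loss cancels only when both sides share it. Otherwise it looks like a real disappearance.

The stiffer overlay probably restricts phage movement, and can give about fourfold fewer plaques. You could therefore see around 25% recovery and credit the sand with removing the rest.

Have both labs use 0.3% ordinary agar over a 1.5% base. If the engineers want a firmer layer, agarose isn't an equivalent: even at 0.3% it can halve plaque width and reduce counts. Before running the column, plate your tracer in 0.2%, 0.3% and 0.5% agar, in duplicate in three trials. Confirm that softening below 0.3% no longer raises the titer, then hold both labs to that recipe.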